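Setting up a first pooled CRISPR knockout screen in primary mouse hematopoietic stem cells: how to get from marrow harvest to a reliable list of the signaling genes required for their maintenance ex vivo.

I would expand HSCs from Cas9 mice, screen a focused library, and compare guides in cells that retain an HSC phenotype with those that lose it. Coverage is the main constraint, so start with about 300 genes, four guides each, plus 100 nontargeting or safe-targeting guides and some essential genes. Include Kit and Mpl as positive controls.

- Sort CD150+ CD48− LSKs and expand for two to three weeks on fibronectin in F12-based PVA medium with 10 ng/ml SCF and 100 ng/ml TPO, ideally at 5% oxygen. Stay in PVA for the screen. In albumin-containing media such as SFEM, cells differentiate faster and release inflammatory cytokines, which may hide a need for genes that support basal interferon signaling.
- Pilot the lentiviral transduction and confirm at least 70% knockout of a surface marker.
- Transduce to about 30%, keeping 500 transduced cells per guide. For 1,400 guides, that means roughly 2.5 million starting cells per replicate, and more if the HSC fraction is low. Run three independent replicates.
- Take a baseline at 48 to 72 hours. After another 14 days or so, sort reporter-positive EPCR+ CD150+ LSKs and the remaining transduced cells, preserving coverage in both.
- Amplify all the genomic DNA, sequence 500 to 1,000 reads per guide, and analyze with MAGeCK.

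Prioritize genes with several concordant guides depleted specifically from the HSC fraction, and report the list as specific to your medium. Validate them individually, then by competitive transplantation, because phenotype alone doesn't prove function. If the pilot can't deliver the coverage, split the library or use arrayed Cas9 RNP electroporation.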